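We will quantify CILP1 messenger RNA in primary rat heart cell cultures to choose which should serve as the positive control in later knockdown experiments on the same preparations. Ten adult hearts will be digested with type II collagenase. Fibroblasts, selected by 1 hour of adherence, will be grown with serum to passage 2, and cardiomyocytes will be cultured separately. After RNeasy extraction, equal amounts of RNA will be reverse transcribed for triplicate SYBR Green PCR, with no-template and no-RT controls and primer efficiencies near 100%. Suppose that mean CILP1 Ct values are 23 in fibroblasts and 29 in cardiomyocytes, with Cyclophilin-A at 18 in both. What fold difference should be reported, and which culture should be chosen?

Each CILP1 value will first be normalized to Cyclophilin-A from the same sample. The fibroblast ΔCt is 23 − 18 = 5, and the cardiomyocyte ΔCt is 29 − 18 = 11. Taking cardiomyocytes as the calibrator gives a ΔΔCt of −6. With efficiencies near 100%, each cycle represents a doubling, so the relative expression is 2⁶, or 64. The identical Cyclophilin-A values from equal RNA inputs support its use as the reference, and show that normalization is not creating the difference. Provided the no-template and no-RT controls are clean, both CILP1 values lie in a range that can be quantified comfortably.

One consideration is that growth on plastic with serum pushes cardiac fibroblasts towards an activated state, which may change CILP1 expression from its level in the intact heart. That would matter if the aim were to compare the two cell types in living animals. Here the aim is to choose a culture with abundant transcript, and the knockdowns will use these same preparations. Any effect of culture is part of the material being selected, so it does not affect the choice.

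A starting Ct of 23 also leaves ample room to measure silencing. A 90% knockdown would add about 3.3 cycles, bringing fibroblasts to roughly 26.3. The same knockdown would move cardiomyocytes to roughly 32.3, where replicates tend to be noisier.

Technical triplicates will be averaged, and variation will be calculated from the ΔCt values of independent preparations before conversion to a fold range. We will report CILP1 messenger RNA as approximately 64-fold higher in passage 2 fibroblasts than in cultured cardiomyocytes, relative to Cyclophilin-A, and use the fibroblasts as the positive control.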